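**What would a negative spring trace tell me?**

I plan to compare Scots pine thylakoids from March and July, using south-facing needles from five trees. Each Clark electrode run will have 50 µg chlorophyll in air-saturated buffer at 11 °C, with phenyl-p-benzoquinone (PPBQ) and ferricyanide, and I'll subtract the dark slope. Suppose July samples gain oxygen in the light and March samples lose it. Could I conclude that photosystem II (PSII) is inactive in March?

**Best answer**

You would be inferring one reaction's rate from a substance that the sample can both make and use. A detector reports only the balance, so brisk production can vanish behind brisker consumption. A blank helps only if the consumer runs equally fast during the blank.

Here, the light that starts PSII also starts oxygen uptake, which your dark slope misses and your buffer supplies generously. In pine, that uptake happens to be stronger in early spring. You could conclude that consumption exceeds production in March, but calling PSII inactive could write off substantial activity. Even July traces can turn downward after about 30 seconds.

PPBQ and ferricyanide don't prevent the uptake, so take away its oxygen, in the same way for both months. Close the calibrated chamber and bubble nitrogen through a needle until the signal is zero. Add the thylakoids in darkness and keep bubbling for about 8–10 seconds, until it is zero again, because the sample brings oxygen with it. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Compare early linear slopes and 60-second yields, treating both as net values, since evolved oxygen can restart the uptake.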